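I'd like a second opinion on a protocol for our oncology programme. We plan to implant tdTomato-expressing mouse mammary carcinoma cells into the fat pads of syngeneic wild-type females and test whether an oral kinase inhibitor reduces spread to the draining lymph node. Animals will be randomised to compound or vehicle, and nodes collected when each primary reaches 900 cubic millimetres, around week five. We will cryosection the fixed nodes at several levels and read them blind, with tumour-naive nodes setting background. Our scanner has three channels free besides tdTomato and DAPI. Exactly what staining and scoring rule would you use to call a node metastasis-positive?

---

The simplest rule would call any tdTomato signal above naive background a metastasis, but the protein does more than mark living tumour cells. A large primary sheds protein, vesicles and debris into lymph, and nodal macrophages and dendritic cells take these up and can become fluorescent. Naive nodes cannot control for this because they have no tumour upstream. A drug that changes tumour cell death could thus alter the apparent metastasis rate, even at matched primary size.

The label is also a foreign antigen in wild-type mice. Five weeks allows selection for cells that have lost or silenced it, so requiring red fluorescence could miss real deposits. Both errors point to identifying tumour cells independently of the reporter. Ordinary autofluorescence is handled by the naive nodes, and sampling error should be similar between arms if section spacing is fixed.

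Keratin is the natural independent marker, although some nodal reticular cells express simple keratins and phagocytes can contain keratin debris. Cell shape, clustering and leukocyte exclusion are therefore needed too. CD45 can be dim on macrophages, which justifies a separate marker for them.

The three free channels should carry pan-cytokeratin, CD45 and CD68. Call a node positive when any level contains a cohesive cluster of at least three cells with intact, atypical DAPI-stained nuclei and cytoplasmic keratin above naive background, each lacking both a CD45 rim and macrophage-like CD68 staining. Record tdTomato, but treat it as neither necessary nor sufficient, and tally single cells and pairs separately. The three-cell cutoff is a practical convention to fix before unblinding.

Confirm beforehand on week-five primaries that this line retains keratin, since mesenchymal mammary lines may not. Provided it does, this rule is very likely to be more reliable than scoring red fluorescence.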